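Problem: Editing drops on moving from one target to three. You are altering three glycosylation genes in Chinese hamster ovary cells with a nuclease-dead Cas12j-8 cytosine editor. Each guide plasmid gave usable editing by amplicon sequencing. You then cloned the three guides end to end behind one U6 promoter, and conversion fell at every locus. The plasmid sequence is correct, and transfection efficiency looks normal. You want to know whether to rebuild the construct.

Keep the construct until you have compared it with a mixture of the three original plasmids. It is easy to blame uncut guide RNA, because Cas12j relies on RuvC for processing in a test tube. That requirement is a poor predictor of editing in cells. In HEK293T, engineered RuvC-dead Cas12j-8 editors reach roughly single-guide efficiency from plain three-spacer arrays, and they remain effective without a trailing HDV ribozyme. Adding tRNAs now could leave the real fault untouched.

First, confirm that your editor is the activity-enhanced version. The wild-type protein makes a poor base editor however its guides are supplied.

Next, check that each validated spacer has the validated repeat before it and that a terminator follows the last. The expected size is guide number × (repeat length + spacer length), plus about seven bases and cloning ends. With 36-base repeats and 19-base spacers, that is about 172 before the ends.

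Then run the array, the mixture and each lone guide side by side in replicate. Hold editor DNA and total guide DNA steady. For every locus, divide the array's conversion by each control's conversion at the same cytosine.

If the array equals the mixture within replicate variation, retain it. When both are below the lone guides, the likely causes are a lower dose of each guide or competition for editor, so titrate those components.

If the mixture does well and only the array is poor, rebuilding is justified. Begin with a new spacer order, a terminal repeat or a 3′ ribozyme, and move to internal processing elements last. None is an established cure, so retest each against the mixture.

Experience with plain arrays is slim, and nobody knows how their guides become functional. Hamster cells could behave differently from HEK293T, which this comparison will help you find out.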